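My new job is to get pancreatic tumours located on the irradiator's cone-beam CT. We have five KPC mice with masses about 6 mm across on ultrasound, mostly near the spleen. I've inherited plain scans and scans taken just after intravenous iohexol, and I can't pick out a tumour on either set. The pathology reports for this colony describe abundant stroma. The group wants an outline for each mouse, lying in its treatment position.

Contrast in these images comes from however much iodine is in a tissue at the moment of scanning. Iohexol is gone within minutes, so those blank scans only tell me that fast delivery is poor. They don't rule out slow uptake. I would have passed over Fenestra LC as something for livers, yet it gathers in KPC tumours over a day, until some areas rival the liver itself.

I'll give the recommended dose intravenously to three mice tomorrow at ten and image them at ten the next morning, with 60 kV, 0.8 mA and 1440 projections. Looking after an hour would show me little beyond vessels.

The spleen will be bright too, so I'll follow its shape through the slices first and then look for an uneven mass beside it. Areas as dull as kidney stay inside my outline. I may still see contrast on day six, chiefly around the edge.

This isn't backed by much evidence, so I'll match each outline to ultrasound and, at necropsy, scan the tumour alongside liver, spleen and kidney.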